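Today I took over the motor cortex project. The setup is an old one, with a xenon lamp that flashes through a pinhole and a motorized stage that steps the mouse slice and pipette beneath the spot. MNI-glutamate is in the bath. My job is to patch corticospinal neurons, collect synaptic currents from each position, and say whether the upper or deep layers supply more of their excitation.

A patch of uncaged glutamate excites parvalbumin (PV) interneurons along with pyramidal cells, and the interneurons spike sooner. They seem to prevent some presynaptic spikes, more in certain layers than others, so my ranking could come out backward. That will hold for a lamp as much as for a laser. Bicuculline would only give me epileptiform bursts.

I'll therefore order PV-Cre mice, inject Cre-dependent eNpHR3.0, wait 2–4 weeks and verify expression across the mapped area. Full-field 593 nm light will come on 7 ms before each flash and go off 60 ms after it, bright enough to stop labeled PV cells from firing in cell-attached recordings.

Each neuron gets two maps near −60 mV, one with yellow light and one without. My score is the summed amplitude of EPSCs starting at 3–25 ms, minus spontaneous rate × mean amplitude × 22 ms. I'll rank layers using the silenced scores, which are still minimum estimates. Support for this effect comes from somatosensory cortex, so I'll check it here through each layer's silenced-to-control ratio.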